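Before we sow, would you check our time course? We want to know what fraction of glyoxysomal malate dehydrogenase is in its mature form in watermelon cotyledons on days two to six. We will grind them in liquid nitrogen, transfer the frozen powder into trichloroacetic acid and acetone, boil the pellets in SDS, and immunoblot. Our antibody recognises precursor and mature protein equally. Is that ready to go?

Biased detection would be the common objection, but your antibody sees both forms alike. You are, though, measuring a product that can arise by more than one route, and an easily cut junction yields to whichever protease it meets. In vitro, unrelated enzymes and nonspecific DEG15 both mature this precursor. That is why bacterial DEG15 must be judged on thiolase and citrate synthase, which it may fail to process even with calcium and calmodulin.

For stray cutting to inflate your mature fraction, an active protease would have to meet the precursor after harvest. Your tissue passes from frozen to acid-denatured to boiled, leaving no such interval. The bands will represent what the cotyledons contained, so run it as written and divide the mature signal by the sum of both forms.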